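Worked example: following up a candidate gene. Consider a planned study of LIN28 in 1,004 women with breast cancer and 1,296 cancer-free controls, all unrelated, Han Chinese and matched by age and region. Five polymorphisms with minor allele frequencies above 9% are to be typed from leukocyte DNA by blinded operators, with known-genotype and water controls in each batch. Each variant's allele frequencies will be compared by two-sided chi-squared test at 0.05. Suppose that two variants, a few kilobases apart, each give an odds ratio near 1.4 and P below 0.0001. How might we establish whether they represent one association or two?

I first wonder whether five tests could have produced these signals by chance. Bonferroni correction leaves each P below 0.0005, so multiplicity doesn't explain them.

Next I consider the handling. Residual heparin or haem can inhibit PCR, and a variant beneath a primer can hide an allele. But inhibition mostly causes failed calls, and an odds ratio of 1.4 needs an allele-frequency difference of roughly three to eight percentage points. With blinding and batch controls, errors that large and that specific to cases seem unlikely. Call rates and Hardy–Weinberg proportions are sufficient checks.

What matters is that variants a few kilobases apart are often inherited together, so both may report the same underlying allele.

I would calculate r² and D′ in the controls, then fit logistic regression with each variant alone and both together, including age and region. If one retains its effect and the other falls towards 1, that supports one association. If both retain their effects, that supports two, although haplotype analysis should check whether they jointly tag one untyped variant. If r² is above roughly 0.9, both may lose significance together, meaning one signal whose source this sample cannot resolve. One shared association is my expectation, but the conditional analysis decides it.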